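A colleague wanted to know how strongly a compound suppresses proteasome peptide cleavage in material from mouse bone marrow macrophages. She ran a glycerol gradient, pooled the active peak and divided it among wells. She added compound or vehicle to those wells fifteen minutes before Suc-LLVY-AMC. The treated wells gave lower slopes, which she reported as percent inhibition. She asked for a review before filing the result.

Her analysis is appropriate. Trouble with this assay arises when cleavage is used to infer whether cells have lost PA28 or LMP7. PA28 loss can leave the gradient peak almost intact, while the effect of replacing LMP7 with β5 is disputed. Such questions require blots for both proteins and knockout controls.

Here, the compound went into aliquots of one pool after fractionation. Every well received the same proteins, and no cells were present to build replacement cores. The difference in slope therefore reports the compound's effect on the reaction, and composition blots would add nothing to that measurement.

She should keep her calculation: percent inhibition = 100 × (1 − treated slope / vehicle slope), using blank-corrected slopes from the linear range. The ordinary checks apply, including matched solvent, replicate wells and a free AMC standard with and without compound to exclude quenching.

Cleavage results are not uniform across labs or preparations, so she should name the material used and confirm the value with an independent pool. She can then file it as inhibition of Suc-LLVY-AMC cleavage.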